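A process driven beyond its best setting can return less of what you want, because the extra force also feeds damage.

Microbiologists meet this when donor bacteria pass gene-editing DNA to recipients by mating. A large surplus of donors can produce fewer edited cells, since recipients are engaged over and over and die. Scoring only the survivors conceals the loss.

Builders of folded DNA particles meet it when adding sulfur-modified nucleotides to resist digestion. A modest share protects, whereas a large share gives misfolded, fragile particles, possibly through poorer base pairing. The two cases have a pattern in common, though no mechanism.

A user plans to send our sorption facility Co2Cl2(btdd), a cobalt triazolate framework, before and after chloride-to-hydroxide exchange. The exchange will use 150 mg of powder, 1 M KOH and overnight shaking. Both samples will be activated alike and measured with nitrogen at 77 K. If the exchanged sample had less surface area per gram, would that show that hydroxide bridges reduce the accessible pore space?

It would not. Strong alkali is the counterpart of the surplus donors or heavy substitution, and intact framework is the product at risk. In the related Co2Cl2(bbta), KOH can create Co(OH)2, probably by attacking cobalt–linker bonds. Surviving framework still diffracts, while the impurity depresses area per gram. Experience varies among laboratories, and for btdd this is only a suspicion.

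We ask users to try the weak-base route used for bbta: three room-temperature soaks in fresh 1 M aqueous ammonia, each lasting 24 hours at 1 mL per mg, followed by thorough water washing. Begin with 20 mg, because ammonia can itself dissolve metal from other frameworks. Compare both routes for residual chlorine, Co(OH)2 reflections and CHN composition, and submit the powder that proves both exchanged and pure.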